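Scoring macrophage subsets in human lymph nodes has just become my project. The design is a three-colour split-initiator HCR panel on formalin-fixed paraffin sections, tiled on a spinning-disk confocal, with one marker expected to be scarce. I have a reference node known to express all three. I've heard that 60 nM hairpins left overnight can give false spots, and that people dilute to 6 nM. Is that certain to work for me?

No, although it is the right first move. The standard overnight conditions can pad counts in paraffin tissue, and dilution can lower the padding while sparing real signal. In quenched human lung, 6 nM gives counts of abundant markers that separate the two alveolar epithelial types almost completely. My scarce marker in lymph node is a harder demand, and its real spots might fade too.

So I'll put the reference node to work. Serial sections will go overnight into 6 or 60 nM of each hairpin, with a probed and an unprobed slide at each level. One more slide will skip hairpins to show autofluorescence. Quenching, laser power and exposure stay fixed, and I'll judge each colour separately. A darker image is no success if the scarce marker has vanished from it.

Losing real spots at 6 nM while the 60 nM controls are clean would send me back to 60 nM. Trouble at both would have me test 20 nM or a shorter time at 60 nM. If all three markers hold with few false spots, I'll tile the nodes at 6 nM.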